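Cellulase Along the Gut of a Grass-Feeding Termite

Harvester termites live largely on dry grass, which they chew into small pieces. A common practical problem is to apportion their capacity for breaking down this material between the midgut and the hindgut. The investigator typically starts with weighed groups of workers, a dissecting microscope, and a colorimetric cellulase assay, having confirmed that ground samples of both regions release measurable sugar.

Each region should supply two samples, its contents and its wall. Grass pieces stay within the midgut's peritrophic membrane, so cellulase held in the tissue is unlikely to act on them. Grinding the two together can exaggerate the midgut enough to reverse the comparison.

Working in cold buffer at the local luminal pH, split the gut and membrane and rinse out the food without abrading the lining. Pool workers as needed. Homogenize contents and walls in different tubes, centrifuge, and recover bound enzyme from the pellets with mild detergent. Measure all extracts at the local pH with matching blanks.

Divide each rate by the fraction of the extract assayed and by the workers' combined mass. Total the extracts and hindgut compartments, and use the contents to compare regions. Then calculate each region's luminal share as lumen/(lumen + wall).

This share cannot safely be borrowed from another insect. Midgut cellulase can be mostly in the tissue in a beetle and mostly luminal in a termite. Where the regions have similar shares, ground segments rank them adequately.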